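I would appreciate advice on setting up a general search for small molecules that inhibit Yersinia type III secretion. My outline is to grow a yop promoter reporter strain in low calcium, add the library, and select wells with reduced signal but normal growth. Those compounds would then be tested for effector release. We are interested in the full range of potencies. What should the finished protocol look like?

Make effector release your first measurement, and make it on every compound. With your outline, anything that leaves the promoter alone is dropped untested. That loss is established for the yopH reporter in Y. pseudotuberculosis, where C3 lowers secretion by 30–50% without a detectable reporter response. Other promoters and species may behave similarly.

Use a strain exporting YopM fused to β-lactamase. Start it in low calcium at 26 °C, then place 25 µl portions in 384-well plates with either 50 µM compound or DMSO only. Give the plates two hours at 37 °C and pellet the bacteria for five minutes. Combine 10 µl from each supernatant with 10 µl of 500 µg/ml nitrocefin, allow 30 minutes for colour to develop, and record absorbance at 490 nm.

Let the variation among replicates determine what counts as a decrease. Eliminate toxic compounds and β-lactamase inhibitors. Verify what remains on gels, comparing several secreted proteins, as one protein in one assay may not represent the others.

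If you hope to save the spin and transfer by using a different reporter, qualify it beforehand. Find a dose of C3 (CAS 443329-02-0) that cuts secretion by 30–50%, trying 50 µM first. Include DMSO and the strong inhibitor compound 4 (CAS 138323-28-1) at 50 µM. Take density-corrected reporter and secreted effector readings from the same low-calcium cultures, using three biological replicates.

A fall in secretion alone with either compound disqualifies that reporter. If you cannot obtain modest inhibition with C3, it remains unqualified. Keep it only when both compounds clearly depress both readouts, and then sample some non-hits for secretion as you go. In every other case, run the whole library through the supernatant assay.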